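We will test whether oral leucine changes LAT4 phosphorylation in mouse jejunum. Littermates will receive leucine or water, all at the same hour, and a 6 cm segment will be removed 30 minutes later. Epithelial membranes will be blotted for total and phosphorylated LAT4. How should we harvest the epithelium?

Daily rhythms are the obvious concern, but the shared dosing hour covers them. Harvesting, however, could mix the target with enzymes that keep destroying it until they are removed or stopped. Medicago roots, for example, cut up an applied chitin signal within minutes, leaving less than the experimenter assumes.

Here, scraping would probably expose ruptured cells to mucus and digestive proteases, depleting intact LAT4 and obscuring any leucine response. Though quick, it can leave the protein unfit for blotting. Slower villus isolation gives usable LAT4 in which phosphorylation changes can still be seen.

1. Use calcium- and magnesium-free PBS at 0–4°C, with protease and phosphatase inhibitors at collection and lysis.
2. Open the gut, wipe away mucus, and wash pieces three times.
3. Rotate in PBS with 2 mM EDTA for 30 minutes.
4. Invert in fresh PBS to free the villi, then pellet and rinse them before sonicating.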